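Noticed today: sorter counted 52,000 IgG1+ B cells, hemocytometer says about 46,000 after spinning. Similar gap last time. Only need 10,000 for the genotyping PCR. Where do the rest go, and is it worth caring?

It isn't worth chasing. You recovered about 88%, which is good after a sort and a spin, and you have more than four times what the PCR needs.

The gap has three ordinary sources:

1. Some cells stay on the tube wall or leave with the supernatant. Losing 10 to 20% is routine with such a small pellet.

2. The sorter counts the drops it deflects, and a few of those are empty, miss the liquid or carry cells that then break up.

3. The hemocytometer is imprecise. Counting 100 cells gives about 10% sampling error, nearly the size of your gap, although a repeated shortfall suggests a little real loss.

Go ahead with the PCR. Ten thousand cells hold roughly 60 ng of DNA, which is plenty for genotyping. If cells are ever scarce, collect into a serum-coated 1.5 mL tube containing about 300 µL of buffer, spin at 400 to 500 g for 5 to 10 minutes, and leave 20 to 30 µL over the pellet. I'd only check drop delay and stream aim if recovery fell below about 70%.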